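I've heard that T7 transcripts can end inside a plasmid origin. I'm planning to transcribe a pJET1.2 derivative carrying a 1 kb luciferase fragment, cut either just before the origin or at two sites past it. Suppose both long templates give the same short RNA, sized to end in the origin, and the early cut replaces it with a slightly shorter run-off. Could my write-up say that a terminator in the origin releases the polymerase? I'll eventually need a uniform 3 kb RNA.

That wording would claim more than your gel shows. You can be firm that the DNA in the origin region is responsible for this kind of short RNA: when the region is moved farther from the promoter, the endpoint moves with it. Release at a terminator-like sequence is one possible explanation. Cleavage of the RNA at that site is less likely, but your three digests would not distinguish the two.

Run the DNase-treated samples together on a denaturing gel, and report the cut positions, origin orientation and reaction conditions. If the pattern is as you suppose, write: "The shorter RNA ends within the replication origin, possibly because a terminator-like sequence releases the polymerase."

You don't need to settle the mechanism to make your RNA, since keeping the origin out of the transcribed region avoids the site either way. For 3 kb, first try lengthening the insert so that the template ends before the origin, or use an origin-free template. Check the product for stops in the new DNA, and take forward the construct that gives a single run-off band.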